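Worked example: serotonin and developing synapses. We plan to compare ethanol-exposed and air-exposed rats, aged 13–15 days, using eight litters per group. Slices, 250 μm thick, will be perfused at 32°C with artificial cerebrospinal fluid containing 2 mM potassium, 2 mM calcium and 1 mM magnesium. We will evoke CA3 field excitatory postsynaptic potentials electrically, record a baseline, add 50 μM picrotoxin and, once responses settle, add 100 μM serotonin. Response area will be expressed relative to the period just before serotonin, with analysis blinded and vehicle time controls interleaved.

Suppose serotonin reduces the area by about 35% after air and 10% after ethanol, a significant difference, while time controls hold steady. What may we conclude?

Start with what the controls establish. Steady time controls make rundown or a continuing drift in picrotoxin an unlikely explanation for the fall in area. Expressing each response relative to its own pre-serotonin value allows for differences in starting size, and blinding protects the measurement. Since littermates are not independent, the eight litters per group are the units for the statistical comparison.

Next, consider what the response contains. Picrotoxin removes GABA-A inhibition, so each stimulus can depolarize cells further and for longer. In 1 mM magnesium, this could relieve some NMDA receptor block and add a slow component to the area, alongside activity in CA3's recurrent connections. Could that create the result? To mimic or mask a serotonin effect, the added component would have to be changing on its own while serotonin was applied. Here, responses have settled first, the component is already included in the reference period, and the time controls remain flat. Both groups also receive the same picrotoxin and magnesium. If ethanol had altered the NMDA contribution, and thereby the response's sensitivity to serotonin, that would be a possible mechanism for a real effect of exposure. The comparison does not require a pure AMPA response.

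Finally, consider the size of the difference. Responses fall to about 65% of their reference value after air, but only to about 90% after ethanol. That is a gap of 25 percentage points, leaving less than a third of the usual inhibition. The experiment does not identify the serotonin receptor involved or whether the change is presynaptic or postsynaptic.

We may conclude that, with GABA-A receptors blocked, serotonin depresses evoked excitatory responses in CA3 of these young rats, and that ethanol exposure substantially weakens this depression.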